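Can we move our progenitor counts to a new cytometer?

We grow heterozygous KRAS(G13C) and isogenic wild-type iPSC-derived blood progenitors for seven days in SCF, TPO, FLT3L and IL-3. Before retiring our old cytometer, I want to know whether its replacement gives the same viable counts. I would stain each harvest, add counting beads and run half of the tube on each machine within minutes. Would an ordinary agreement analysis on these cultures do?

Yes. The choice of cytokines matters when you ask which genotype grows better. These mutants cycle more and die less than wild type in SCF plus FLT3L, but fall behind it in yield when IL-3 is present. That result varies among labs, which is why a growth claim calls for checking both ways.

Your comparison is between two halves of one tube. Whatever IL-3 does to signaling, and whichever progenitors expand during the week, both machines receive the same cells. The culture medium cannot create a difference in cell number between the halves.

Decide how much disagreement you can accept, mix each tube well before dividing it, and apply equivalent gates. Calculate each count as viable events divided by bead events, multiplied by the beads added to the original tube. Plot the log ratio of the paired counts against their mean log count. The mean log ratio gives the bias, and that mean ± 1.96 standard deviations gives the limits of agreement.

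Use your usual cultures, and switch machines once those limits fall within your tolerance.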